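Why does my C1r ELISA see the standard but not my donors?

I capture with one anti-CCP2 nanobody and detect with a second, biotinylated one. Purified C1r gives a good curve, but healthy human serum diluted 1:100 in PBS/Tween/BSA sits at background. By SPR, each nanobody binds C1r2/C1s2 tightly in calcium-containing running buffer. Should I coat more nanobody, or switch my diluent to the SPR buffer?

Try 5 mM EDTA in your present diluent first, with no added calcium, for both serum and standards. Your donors' C1r is packed into C1 with C1s and C1q, which probably covers the CCP2 epitopes. Your SPR sample had no C1q, so it could not rule this out. The complex depends on calcium, and SPR buffer would preserve it. Merely diluting in PBS can fail too, whereas chelation pulls it apart. This is not established for every pair, so run serum and purified C1r with and without EDTA. Only serum should gain.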